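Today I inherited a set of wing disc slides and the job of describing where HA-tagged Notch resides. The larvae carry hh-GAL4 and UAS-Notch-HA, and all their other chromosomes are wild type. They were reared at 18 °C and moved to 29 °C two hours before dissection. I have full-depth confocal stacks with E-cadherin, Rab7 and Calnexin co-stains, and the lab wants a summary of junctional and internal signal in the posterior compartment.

Two hours of release from Gal80ts can reveal isolated cells whose new Notch is still in perinuclear endoplasmic reticulum puncta, ready to be chased. That depends on expression having been repressed until the shift.

These larvae have no Gal80ts. GAL4 works at 18 °C too, so they have been making tagged Notch for days, and warming gave it no defined starting time. I will treat the signal as an accumulated pool of mixed ages, measure overlap with each marker across the posterior compartment, subtract anterior background, and report the distribution as usual.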